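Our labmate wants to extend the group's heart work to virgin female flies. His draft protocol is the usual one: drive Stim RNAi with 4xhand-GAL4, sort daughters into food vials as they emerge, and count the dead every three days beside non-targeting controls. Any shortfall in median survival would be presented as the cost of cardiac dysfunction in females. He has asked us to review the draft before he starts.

The draft assumes too much about the heart. This knockdown leaves many adults with blistered or torn wings, and in males, carrying them causes over half of the lifespan deficit. Whether female survival suffers likewise is unsettled, so he should check. He should inspect the newly eclosed females, expecting damage, and on finding it remove the wings from half of each genotype that day. If the gap between knockdowns and controls shrinks with clipping, he should report the clipped gap. We recommend approving the protocol once it includes this comparison and a tinC-GAL4 cross-check with matched controls.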